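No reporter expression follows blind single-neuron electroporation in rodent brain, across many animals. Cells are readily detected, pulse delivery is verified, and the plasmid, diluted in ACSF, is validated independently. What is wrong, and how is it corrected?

The likeliest fault is the ACSF. In mouse cortex, ACSF or saline in the pipette can allow normal cell detection yet give no expression. Sodium may harm permeabilised cells, though this is unproven. In order of likelihood, check the following:

1. The solution is unsuitable. Use 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Test it in two or three animals, expecting about two cells per twelve penetrations.
2. Contact is too loose, shunting the pulse. Advance in 1 to 2 µm steps until resistance rises 8 to 10%, release pressure and confirm spikes, evoking them if necessary.
3. The dose is wrong or the cells die. Start with roughly 10 MΩ tips and -10 to -12 V at the pipette, using 0.5 ms pulses at 50 Hz for 1 s. If firing never recovers, reduce the voltage and indentation. Always withdraw slowly.
4. DNA is not leaving the tip. Use 50 to 100 ng/µl, filter, spin before filling, and confirm flow.
5. Expression is too weak. Validation in cell lines does not guarantee neuronal expression, particularly with CMV. Use CAG, wait four to seven days, and immunostain.

If internal solution also fails, include 100 µM Alexa 594 hydrazide and fix within an hour. Absent fills indicate failed contact or delivery, beaded cells indicate damage, and healthy fills point to DNA transfer, expression or delayed death. If the result is ambiguous, optimise under visual guidance before returning to blind work.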